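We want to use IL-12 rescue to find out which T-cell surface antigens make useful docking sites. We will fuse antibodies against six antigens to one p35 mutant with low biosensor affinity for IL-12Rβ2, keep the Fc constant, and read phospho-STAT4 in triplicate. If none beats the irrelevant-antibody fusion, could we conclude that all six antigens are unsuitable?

Your probe's credentials come from an incomplete receptor, and parts often bind less well than the whole. The isolated zinc fingers of fly CTCF overlook DNA sites that the full protein binds, possibly because other regions help.

T cells also supply IL-12Rβ1, which probably captures p40 whatever the p35 defect. Judging by the few designs compared, a mutant that still binds cells may gain little even from PD-1, a workable anchor, so you might discard six good antigens.

Build the screen on a mutant that has lost binding to intact cells. Titrate tagged, unfused candidates against wild type on activated T cells, from 10 pM to 1 µM, starting with p40 variants. Choose a poor binder that signals at high doses, and confirm its rescue with anti-PD-1 before interpreting any negative.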